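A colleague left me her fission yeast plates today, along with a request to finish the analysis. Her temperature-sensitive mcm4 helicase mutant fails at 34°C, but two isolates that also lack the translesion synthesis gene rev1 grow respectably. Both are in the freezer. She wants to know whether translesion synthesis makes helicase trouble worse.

I am tempted to make a third isolate, but it would face the same pressure as hers. A struggling replication mutant may throw off suppressors, and any that stabilize Mcm4 could take over. I need to know whether her strains still lack the protein.

I will thaw both, grow them cool beside the single mutant and wild type, and warm them until the single mutant loses Mcm4. Then I will blot with a loading control. If her isolates keep their Mcm4, I will tell her that growth coincides with restored protein and that the translesion claim must wait.

That would not yet prove a suppressor, since deleting rev1 might affect abundance. I would backcross, add rev1 back, and sequence mcm4.

If Mcm4 stays low, or proves stable even in the single mutant, the genetics decides. I want a second translesion deletion to agree, rescue to follow the rev1 deletion through fresh tetrads, and complementation to reverse it. Any rare heat-tolerant segregant gets blotted too.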